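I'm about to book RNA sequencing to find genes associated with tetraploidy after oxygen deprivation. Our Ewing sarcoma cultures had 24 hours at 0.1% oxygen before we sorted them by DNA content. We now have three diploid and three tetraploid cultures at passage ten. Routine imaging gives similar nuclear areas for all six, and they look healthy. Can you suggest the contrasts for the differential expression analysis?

Establish what those six cultures are today before extracting RNA. Their similar sizes may mean that all six have enlarged nuclei. Cells collected as diploid after severe hypoxia can come to resemble the tetraploid fraction within roughly six to ten passages, a shift not expected in diploids that were never exposed. A contrast based on your sort labels could therefore miss the changes you want.

1. Rebuild the design around a never-hypoxic diploid reference. Run exposed and unexposed cultures in parallel and collect both ploidies from each, using a cell cycle reporter to keep diploid G2/M cells out of the tetraploid G1 gate.
2. Record nuclear areas for these four groups and the parental line immediately, at intervals of a few passages, and on the day of RNA harvest.
3. Calculate log2(area / median area of unexposed diploids at the same passage). Unexposed parental cells can stand in if necessary.
4. Draw histograms with shared bins spanning the pooled values. Tabulate median ratios and the share of nuclei exceeding the reference's 95th percentile. Volume doubling at fixed shape predicts a ratio of about 1.6.
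5. Make sure the reference has not drifted, then compare each exposed group with its own first measurement. Overlap at passage ten does not by itself show that tetraploids reverted or that sorting failed.
6. Run DNA cytometry at harvest. Check starting purity and use independent sorts as replicates, since tetraploid contaminants could outgrow the diploids.

Then contrast each exposed group with the passage-matched, unexposed diploids. Compare unexposed tetraploids with that reference for ploidy without hypoxia, and compare the two tetraploid groups for exposure history. If you want exposed cells that remain diploid, harvest them early and confirm their DNA content.

Keep the exposed groups separate in the model. Support for their convergence comes only from nuclear size in a single line, and matching sizes need not mean matching karyotypes or expression.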